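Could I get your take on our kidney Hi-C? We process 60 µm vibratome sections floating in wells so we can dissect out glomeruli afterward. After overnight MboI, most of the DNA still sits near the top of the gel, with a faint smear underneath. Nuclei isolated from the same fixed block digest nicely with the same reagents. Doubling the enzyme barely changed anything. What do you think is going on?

My best bet is that the sections are too thick for the enzyme to reach the chromatin. The isolated nuclei largely clear your reagents and fixation, and extra MboI won't help if it can't get through 60 µm of crosslinked cytoplasm and matrix.

I'd cut at 8 to 10 µm first, roughly one nuclear diameter, since MboI can digest poorly beyond that even in floating sections. If the tissue is too soft, try fixing small blocks in 1% paraformaldehyde for four hours at 17 °C. Many nuclei will be cut through, so pool glomeruli and allow about two nuclear profiles per cell equivalent.

For permeabilization, try 20 minutes in cold lysis buffer with 0.2% Tween-20, then 1.2% SDS at 65 °C for an hour, with enough agitation to keep the sections moving. The other candidate is SDS carried over in the tissue, which inactivates MboI. Remove the SDS, quench in 1 to 2% Triton X-100 for 30 minutes at 37 °C, and wash twice in digestion buffer. Seal the plate overnight to prevent evaporation.

The thickness limit in kidney is uncertain, so compare 10, 20 and 60 µm sections under these conditions, alongside your current protocol with and without extra washes. Rescue by washing points to SDS, while rescue only by the harsher treatment or thinner sections points to access. Include nuclei as your positive control, and fully digest with proteinase K and reverse the crosslinks before running the gel, since crosslinked DNA also sits high.

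If sections still resist, dissect the glomeruli first and use a low input protocol on their nuclei. Either way, check digestion in the glomeruli themselves, because tubules will dominate a whole section gel.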